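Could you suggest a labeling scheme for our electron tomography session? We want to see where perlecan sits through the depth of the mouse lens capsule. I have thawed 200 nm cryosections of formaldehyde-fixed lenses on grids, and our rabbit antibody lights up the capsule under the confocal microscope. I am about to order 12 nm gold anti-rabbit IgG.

Order unconjugated goat anti-rabbit IgG and gold anti-goat IgG. Apply your primary, then the goat antibody as a bridge, then the gold, washing between layers. Block with IgG-free BSA, never goat serum.

The capsule is dense matrix, where a gold secondary can leave very few particles despite bright fluorescence, probably because it penetrates poorly. Tomography cannot recover label that never bound. The smaller bridge may reach buried primaries and give the gold more accessible targets. Evidence for the gain is limited, so include a grid labeled with gold anti-rabbit for comparison.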